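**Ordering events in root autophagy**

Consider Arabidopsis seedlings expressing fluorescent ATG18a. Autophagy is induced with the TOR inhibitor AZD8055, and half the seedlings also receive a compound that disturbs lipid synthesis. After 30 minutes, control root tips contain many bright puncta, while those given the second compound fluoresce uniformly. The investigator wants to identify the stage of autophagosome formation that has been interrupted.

Such images arise whenever too few molecules cluster to outshine the background, whether the protein is soluble or spread over tiny membranes. Microscopy alone can therefore place a block too early.

Separate identically treated roots into soluble and membrane fractions by detergent-free ultracentrifugation. Immunoblot ATG18a and ATG12–ATG5, normalize pellet bands to a membrane marker, and divide treated values by control values. Measure ATG8–PE separately on a urea gel. Lower association with constant totals suggests impaired recruitment or retention. Maintained or increased association with reduced ATG8–PE suggests arrest after binding, at or before lipidation.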